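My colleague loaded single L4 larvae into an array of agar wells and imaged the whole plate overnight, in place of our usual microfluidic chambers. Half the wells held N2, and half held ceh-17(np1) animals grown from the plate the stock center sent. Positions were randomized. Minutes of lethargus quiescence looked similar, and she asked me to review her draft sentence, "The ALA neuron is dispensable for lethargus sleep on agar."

The mutants went from the supplier's plate to the experiment without a cross. That stock also carries the X-linked nonsense allele fln-2(ot611), and this or another background variant masks its loss of quiescence. The variants accompany the worms into any device, however well the positions are randomized.

I recommend sequencing the fln-2 site in both strains and in the males she will use. She should backcross to verified N2, recover np1 homozygotes lacking ot611, and load them alongside N2 and the original stock. Paralyzed worms and awake larvae will let her check the movement threshold in these wells.

Meanwhile, she can pair each sleep bout in her existing movies with the motion bout before it and test whether the slope differs by genotype, accounting for repeated measurements of each worm. The normal lengthening of sleep after prolonged movement is impaired in ceh-17 mutants both before and after outcrossing.

For now, her sentence should say only that the tested strain had similar total quiescence. A claim about ALA requires cell-specific manipulation, since SIA neurons also express ceh-17.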